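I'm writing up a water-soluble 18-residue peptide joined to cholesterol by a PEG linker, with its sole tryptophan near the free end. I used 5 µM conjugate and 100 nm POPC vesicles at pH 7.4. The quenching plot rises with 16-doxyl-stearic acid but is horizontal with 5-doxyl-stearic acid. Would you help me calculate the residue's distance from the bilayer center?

Those plots cannot supply that distance. Quenching confined to 16-doxyl can arise at the surface, most likely through snorkeling of the label, and using its nominal position could put you off by a nanometer or two. The evidence for this interpretation is narrow, so confirm probe uptake and test your own conjugate.

The deciding measurement is protection from acrylamide. Using 290 nm light, obtain Ksv from (unquenched intensity)/(quenched intensity) = 1 + Ksv[acrylamide], both in buffer and with POPC. Expect a surface residue to keep more than half its buffer value. Run the cholesterol-free peptide too, to reveal losses unrelated to anchoring.

Next, compare emission maxima. Staying near 350 nm favors exposure, as does a red shift, which can occur when anchoring breaks up aggregates.

Finally, exclude unbound peptide using di-8-ANEPPS vesicles. Measure the 455/525 nm excitation ratio R at 670 nm emission and fit R/R₀ = 1 + A[P]/(Kd + [P]). Here R₀ is the starting ratio, [P] is peptide concentration, A is the limiting fractional change, and Kd is the apparent dissociation constant.

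Binding with continued exposure supports a headgroup-level location. Claim burial only if strong protection and the spectra agree.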